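Dear student,

A receptor phosphorylation assay is meant to tell us how strongly a signal activates its receptor. Usually we extract whole cells, although only surface receptors can meet the signal. In muscle cells lacking a matrix protein, a smaller surface pool can be activated more strongly while the overall reading hardly moves.

Something similar troubles work on the aging thymus. Turning on the gene Myc restores the organ in some mice but not most, and nobody knows why. Analyze them together and the immune improvement looks feeble. In both cases, the whole is a poor guide to the part we care about.

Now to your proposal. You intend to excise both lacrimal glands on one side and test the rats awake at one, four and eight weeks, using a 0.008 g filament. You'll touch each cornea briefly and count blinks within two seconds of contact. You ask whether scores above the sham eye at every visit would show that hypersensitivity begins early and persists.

Your two seconds take in both the press and its aftermath. Pressure blinks are your surface receptors, or your responding mice, and release blinks are counted in with them. Unlike the nonresponding mice, though, release blinks don't stay at control levels. At one week they can rise enough to turn a reduced pressure response into an elevated total. Later, pressure responses exceed sham as well. The evidence is narrow, but your apparently constant hypersensitivity could conceal a loss followed by a gain.

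Please score the two kinds separately. Simply shortening the window is unreliable if your hold varies, so film each press and mark contact and lift-off. Try a one-second hold, with half a second for release blinks. At every visit, report pressure, release-only and combined percentages, treating the first as sensitivity. If it falls while the total rises, write "reduced pressure responses with increased release blinking", without calling the latter pain, since its cause is unknown.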